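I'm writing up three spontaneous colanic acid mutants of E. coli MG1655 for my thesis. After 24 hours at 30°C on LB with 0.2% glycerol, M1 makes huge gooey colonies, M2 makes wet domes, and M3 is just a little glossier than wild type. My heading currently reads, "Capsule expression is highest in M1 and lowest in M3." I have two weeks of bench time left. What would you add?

Measure *wza* transcripts by RT-qPCR before keeping that heading. M1 may simply release more of its polymer, while M3 could retain its capsule and have severalfold higher expression. Your plates cannot establish either order.

In week one, grow all four strains in liquid under your plate conditions, sampling at mid-exponential and stationary phase. Include *rprA* to corroborate Rcs activation, and scale each target to 16S rRNA and then MG1655. Try a test spin before collecting RNA: use 1 ml at 3,300 × g for 10 minutes, and see what fraction of the initial turbidity remains at mid-depth. Never decant a cloudy supernatant, because it may hold the encapsulated cells you need.

In week two, assay fucose in boiled, clarified, digested, and dialyzed samples. Compare whole culture with the clear top layer from unboiled culture spun at 15,000 × g for 30 minutes, without filtering. Top-layer fucose over total fucose estimates shedding.

Little is known about how generally anchoring accompanies strong activation, so let your transcript results determine the heading, and specify that they come from broth.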